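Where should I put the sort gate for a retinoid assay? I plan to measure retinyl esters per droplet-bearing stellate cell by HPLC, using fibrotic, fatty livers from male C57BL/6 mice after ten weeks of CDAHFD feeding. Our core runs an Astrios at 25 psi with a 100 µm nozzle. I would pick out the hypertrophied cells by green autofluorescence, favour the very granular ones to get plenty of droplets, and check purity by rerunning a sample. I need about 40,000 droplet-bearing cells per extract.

Put an upper limit on side scatter and collect the medium band of the green population. The most granular events mostly emerge opaque, with diffuse fluorescence and no discrete droplets. Only around a quarter are intact, compared with around half at medium scatter. The opaque cells are likely to be dead or damaged, though that is unproven. Your purity check will pass both forms because both are bright green, so you could unknowingly report retinoid per cell for a largely opaque sample.

Isolate and sort on one day, as a second day increases cell death. Before the main collection, sort a little of each band, and score these samples and an unsorted aliquot under phase contrast with trypan blue. Count the recovered cells too.

Divide your target by the recovery per event and by the intact fraction. If those are 0.6 and 0.5, you need about 133,000 events. The extract will still contain many opaque cells, so report the intact fraction with it.

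Keep the limit if the medium sample is clearly more intact, and collect the entire bright population if it isn't.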